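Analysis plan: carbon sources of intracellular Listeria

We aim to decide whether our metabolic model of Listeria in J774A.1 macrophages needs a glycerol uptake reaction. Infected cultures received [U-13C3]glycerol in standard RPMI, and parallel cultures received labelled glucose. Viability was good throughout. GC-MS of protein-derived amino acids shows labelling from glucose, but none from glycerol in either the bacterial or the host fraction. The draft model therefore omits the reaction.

We will treat the glycerol data as uninformative and postpone removing the reaction. In these macrophages, even 2.5 mM glucose can abolish glycerol labelling in both partners, and RPMI contains 11 mM. Labelling from glucose does not demonstrate glycerol delivery.

We will grow fresh cells with glucose, wash them at infection, and switch to glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Harvesting after about six hours will limit host damage. Bacterial enrichment clearly above host enrichment will support retaining the reaction, without establishing its flux in glucose-fed cells.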